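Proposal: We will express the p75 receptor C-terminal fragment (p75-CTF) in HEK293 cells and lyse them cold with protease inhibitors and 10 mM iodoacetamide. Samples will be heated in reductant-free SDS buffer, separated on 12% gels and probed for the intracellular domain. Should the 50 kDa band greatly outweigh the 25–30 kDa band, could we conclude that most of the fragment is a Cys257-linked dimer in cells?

Review: The usual objection, disulfide formation after lysis, is reasonably met by the iodoacetamide. My concern is that a preparation chosen to preserve one form is assumed to display both equally well. Conditions mild enough to keep a wanted linkage may also leave protein in larger assemblies, which never reach the bands being measured.

Without reductant, p75-CTF can smear heavily and show little monomer, probably through aggregation, even with thiols blocked. A dominant dimer band could therefore reflect missing monomer, and the conclusion would not follow.

Please use sample buffer with 1% β-mercaptoethanol, which clears the smear while retaining the transmembrane dimer, rather than none or the standard 5%. As that figure rests on one laboratory's experience, first run one lysate at all three concentrations, separated by empty lanes. At 1%, you should see less smear, distinct monomer and surviving dimer. Then fix the heating and time in buffer, and claim only differences between identically prepared samples.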